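Electrical pacing is meant to make stem-cell-derived heart cells comparable by giving them one beating rate. I read that it can also hide genetic differences in the length of each electrical beat, probably because the stimulus arrives before differences in starting voltage develop. Applying a measuring aid equally to everyone evidently doesn't make it neutral.

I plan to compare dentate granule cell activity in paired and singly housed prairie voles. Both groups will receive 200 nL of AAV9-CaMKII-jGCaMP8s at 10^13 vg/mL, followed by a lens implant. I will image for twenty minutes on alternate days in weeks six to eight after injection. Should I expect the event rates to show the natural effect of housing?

My groups also share an aid that acts on the working cell, so both could be displaced from normal. The indicator is my pacemaker, and housing is my genotype. I can't deduce the direction from heart cells, but mouse work points to increased excitability. I therefore suspect inflated rates, which could hide or exaggerate a housing effect. And whereas pacing can be switched off, my indicator stays.

In mice, strong granule-cell expression of jGCaMP8s or GCaMP6s can cause generalized seizures, typically in precisely my imaging weeks. GCaMP6f rarely does. Voles need their own check, but I'll give up sensitivity to lower that risk. I'll pilot GCaMP6f dilutions for eight weeks with lenses fitted, record 24–48 hours of video-EEG weekly alongside GFP controls, and use the lowest readable dose without seizures.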